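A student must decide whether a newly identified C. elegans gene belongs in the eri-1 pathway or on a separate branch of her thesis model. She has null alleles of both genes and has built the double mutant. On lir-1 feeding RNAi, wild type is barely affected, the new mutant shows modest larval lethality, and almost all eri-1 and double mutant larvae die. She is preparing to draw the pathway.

**1. Most people would first try 100%, 50%, 25% and 10% RNAi food. Why might that mislead her?**

A clone that spares wild type may only just push eri-1 past the lethal threshold. Cutting the dose by a third can then erase most of the phenotype. Both strains could die at 100% and survive at 50%, falsely suggesting a shared pathway.

**2. What should she plate?**

She should blend density-matched lir-1 and empty-vector cultures at 100%, 85%, 75%, 67% and 50% RNAi by volume, going lower only if lethality stays high. Support for such a sharp drop is limited, so this pilot must locate it for her clone. She should keep the strongest blend that kills about 5–20% of eri-1 larvae, which leaves ample room for an increase.

**3. When can she draw separate branches?**

She has support for them when the double null exceeds both single nulls on the same plate batch, vector-only controls are healthy, and a second weak clone agrees. If all strains are near zero or near 100%, she must adjust the dose before drawing anything.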